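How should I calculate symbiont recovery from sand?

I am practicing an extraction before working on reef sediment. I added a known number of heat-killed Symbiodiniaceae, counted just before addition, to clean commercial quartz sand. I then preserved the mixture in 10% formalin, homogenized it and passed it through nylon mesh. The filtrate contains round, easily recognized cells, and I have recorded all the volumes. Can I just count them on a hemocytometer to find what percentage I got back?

Counting by appearance is standard, and its weakness is that dead cells can look intact. That matters when you want the fraction alive at fixation, for which trypan blue reportedly still works on Symbiodiniaceae after 10% formalin, subject to fixed controls. Your cells were all killed beforehand, though, and you are measuring physical recovery, so there is no live fraction to misjudge. Go ahead and count every recognizable cell. Multiply the concentration by the filtrate volume and any counting dilution, divide by the number added, and multiply by 100.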